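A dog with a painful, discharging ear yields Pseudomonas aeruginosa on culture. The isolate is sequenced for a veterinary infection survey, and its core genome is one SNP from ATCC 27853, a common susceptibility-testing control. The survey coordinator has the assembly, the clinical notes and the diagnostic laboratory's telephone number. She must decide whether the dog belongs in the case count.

**1. Does the match justify excluding the dog?**

No, keep it provisionally. Descendants of a control strain can circulate with core genomes indistinguishable from stocks.

**2. What would clarify the origin?**

Ask whether and when the laboratory handled that control, review the dog's exposures, and culture a new swab independently. Engineered markers indicate laboratory ancestry, newly gained natural plasmids or prophages favour life outside, and finding neither settles nothing.

**3. Can she assume this strain circulates?**

No, the evidence comes from one Salmonella lineage. She should seek verified matching isolates from independent laboratories that do not use ATCC 27853.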